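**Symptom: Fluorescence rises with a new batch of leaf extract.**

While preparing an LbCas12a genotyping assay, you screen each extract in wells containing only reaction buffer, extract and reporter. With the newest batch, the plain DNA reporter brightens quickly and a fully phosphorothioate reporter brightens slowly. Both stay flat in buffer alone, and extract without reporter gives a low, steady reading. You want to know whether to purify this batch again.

**Likely cause:** The extract carries nuclease activity, so purify it again.

**Reasoning:** A rising phosphorothioate signal can be misleading in wells that contain activated LbCas12a. That enzyme can cut reporters made wholly with phosphorothioate or 2′-O-methyl, so its own activity may pass for contamination. A control for those wells needs locked nucleic acid at every position, because partial substitution merely slows or redirects cleavage. Laboratories report differing results on this, so test any such control with and without target.

These screening wells contain no Cas12a, and the ordinary interpretation holds. The rise requires both extract and reporter, and a fast DNA signal beside a slow phosphorothioate signal is what carried-over nucleases would be expected to produce. You do not need a different reporter to make this call.

**Action:**

1. Repurify the extract using fresh reagents and nuclease-free tubes.
2. Repeat the screen with the same reporters for at least the length of your assay.
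3. Proceed to genotyping once both traces stay as flat as their buffer-only controls.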